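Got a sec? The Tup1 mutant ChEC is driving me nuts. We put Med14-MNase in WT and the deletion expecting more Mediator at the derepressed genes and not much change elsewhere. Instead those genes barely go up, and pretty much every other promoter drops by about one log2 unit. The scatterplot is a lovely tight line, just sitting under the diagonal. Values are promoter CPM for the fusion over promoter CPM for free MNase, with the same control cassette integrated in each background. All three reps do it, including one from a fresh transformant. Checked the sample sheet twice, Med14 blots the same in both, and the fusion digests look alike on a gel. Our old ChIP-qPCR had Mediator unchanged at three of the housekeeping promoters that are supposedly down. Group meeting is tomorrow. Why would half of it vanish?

My bet is that Mediator hasn't vanished and your free MNase denominator has shifted. A tight line with a constant offset suggests scaling, and your ChIP agrees. Losing Tup1 could change the cassette's expression, especially if its promoter is Tup1-repressed, or alter how the control digests chromatin. If the control's promoter share doubles, every ratio halves and a real twofold gain looks flat.

Tonight, plot mutant against WT promoter CPM separately for the fusion and free MNase. If the fusion sits on the diagonal and the control sits above it, you have your answer. Then blot free MNase in both strains and run a calcium time course to match digestion.

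If the fusion itself drops, see where its reads went. Derepressed regions or rDNA could be squeezing everything else, though they would need to take about half the library. Recalculate without them. If the drop persists, test for real loss with a spike-in and fresh ChIP-qPCR.

For tomorrow, if the control moved, normalize within each library. Calculate log2(U/T) per gene, where U is signal in the 500 bp upstream of the TSS and T is signal in the 500 bp centered on its transcription end site, which is accessible but should lack Mediator. Compare gene sets, showing free MNase scored alongside without dividing by it. It should be low and similar in both strains, but check, since Tup1 affects promoter chromatin. If it shifts as much as Med14, don't call that binding.

As a fallback, center the original ratios on non-Tup1 promoters and check that your three ChIP promoters land near zero. The derepressed genes should gain about one log2 unit. Present either as relative enrichment, since neither can establish a global change.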